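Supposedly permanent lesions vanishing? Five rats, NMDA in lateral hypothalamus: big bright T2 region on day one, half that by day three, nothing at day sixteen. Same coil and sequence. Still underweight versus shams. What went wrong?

Probably nothing went wrong. The early bright T2 region is mostly oedema, which peaks within about a day and usually resolves by two weeks. The neurons stay dead, but an excitotoxic lesion often becomes compact, gliotic tissue with a nearly normal T2 signal, especially in a small, fibre-rich area like the lateral hypothalamus. Persistently low weight fits a lasting lesion, although it cannot tell you its extent.

Carry on with the experiment and confirm by histology at the planned endpoint. Cut 30 to 40 µm sections and stain adjacent series for NeuN and for GFAP or Iba1, with shams alongside. If you use Nissl, check borders at high power, since stained glia can mask neuronal loss. Expect neuronal loss with gliosis, and probably no cavity. Orexin or MCH cell counts make a useful additional check if your target includes those populations. Only preserved neurons around the injection sites would make me revisit dose or delivery.

Use the day one scans to check placement and symmetry, but don't report them as lesion volumes, because oedema can cover several times the volume of cell loss. On the day sixteen scans, look for third ventricle enlargement or local shrinkage, though their absence would not mean the lesion had failed.

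For the next cohort, scan everyone at a fixed time. Around 24 hours works, and at 7 T one hour after infusion may already reveal failures. Onset and size vary between setups, so calibrate against vehicle controls and histology. Meanwhile, keep weighing these five and offer wet mash if their intake is poor.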